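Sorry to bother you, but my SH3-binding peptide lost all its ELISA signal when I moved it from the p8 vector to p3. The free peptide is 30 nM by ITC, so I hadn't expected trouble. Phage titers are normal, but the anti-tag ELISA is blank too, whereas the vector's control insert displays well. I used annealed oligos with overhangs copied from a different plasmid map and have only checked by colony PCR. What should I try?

Sequence the insert and both junctions first, because the likeliest problem is a frameshift from the borrowed overhangs. Colony PCR won't reveal a base or two gained or lost, and phagemid titers stay normal because the helper supplies p3. The blank anti-tag ELISA points to failed display, and 30 nM is ample for monovalent binding.

Send three or four clones and translate from the signal peptide through the tag into gene III.

- If the frame is shifted or the signal cleavage site is altered, redesign the oligos against the actual vector sequence, using the working control's junctions as your guide. Assemble and translate the construct on screen before ordering.
- If the design is right but a clone has a deletion, stop, or reversed or doubled insert, pick more colonies, since these are common with annealed oligos.
- If everything reads correctly, remake the phage alongside the control in the same strain, which must be a suppressor if there is an amber codon before gene III.

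Should a verified clone still be blank, suspect poor export or proteolysis. Try growth at 25 to 30 °C and add a few neutral residues after the cleavage site, as the basic residues common in SH3 ligands can hinder export there. Confirm that the tag signal is back before repeating the SH3 ELISA, with your p8 phage as a positive control.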